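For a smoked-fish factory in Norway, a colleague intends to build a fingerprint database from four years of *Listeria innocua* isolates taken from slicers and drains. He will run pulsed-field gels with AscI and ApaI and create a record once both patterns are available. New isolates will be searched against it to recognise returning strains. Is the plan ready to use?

A database built this way could make a longtime resident look absent. In Austrian dairies, some abundant, recurring *L. innocua* type with AscI but not ApaI, and fish isolates need checking for the same gap. He should tally ApaI failures by AscI type and run, then digest fresh plugs with each enzyme beside a control that ApaI cuts. If only the suspects fail ApaI again, he should first try AscI typing, marking them "ApaI non-typeable" without counting that as a match. I would approve the plan once every good AscI pattern earns a record.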